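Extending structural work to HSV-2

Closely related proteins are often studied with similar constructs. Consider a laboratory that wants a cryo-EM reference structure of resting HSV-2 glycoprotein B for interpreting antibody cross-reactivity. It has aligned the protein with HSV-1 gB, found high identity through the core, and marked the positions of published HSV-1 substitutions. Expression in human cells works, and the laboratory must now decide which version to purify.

Image the full-length wild-type protein first, with no proline added to its central helix. In HSV-1 gB, that helix is straight both in the closed trimer and after fusion, and it bends in the intervening primed state. H516P consequently traps primed protein, and its HSV-2 equivalent is likely to do the same.

Use the alignment to select the counterpart of HSV-1 residues 31–904, preserving the tethering helix and membrane-proximal region. Add a signal peptide and an N-terminal tag, and extract in DDM/CHS at pH 8. Such treatment leaves about four fifths of HSV-1 gB closed, although the HSV-2 fraction must be measured.

Next, sort the compact particles into three-dimensional classes. Count those with a sealed apex and straight helices separately from those with a split apex and bent helix tips.

Where a mixture is unacceptable, introduce cysteines at the equivalents of S392 and A527, after confirming that they are neighbors in the closed map. Avoid the equivalent of Q532, toward which the loop travels on opening. Verify the mutant against wild type, and take native loop geometry from the latter.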